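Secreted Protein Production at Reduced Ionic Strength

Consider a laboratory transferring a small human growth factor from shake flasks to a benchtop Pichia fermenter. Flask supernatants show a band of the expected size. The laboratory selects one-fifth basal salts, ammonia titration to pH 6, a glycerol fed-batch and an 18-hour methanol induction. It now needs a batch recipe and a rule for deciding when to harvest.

A diluted medium should receive about 5 g/L ammonium chloride before inoculation, even though the titrant contains nitrogen. The reason lies in how the initial reserve forms. Between pH 5.5 and 6, with concentrations in mM:

Ammonium ≈ 1.1 × phosphoric acid − KOH + ammonium from added salts.

Diluting the acid fivefold thus lowers the reserve from roughly 350 to 70 mM. Subsequent ammonia delivery is governed by acidity alone. Unsupplemented cultures can undergo abrupt proteolysis that eliminates the product within a daily sampling interval. Because the loss is irreversible, prevention matters more than detection.

1. Prepare each liter with 5.3 mL of 85% phosphoric acid, 3.5 g potassium sulfate, 2.8 g magnesium sulfate heptahydrate, 0.8 g KOH and 0.2 g calcium sulfate, plus the customary glycerol and trace salts.
2. Include 5 to 6 g ammonium chloride, worth about 100 mM, and adjust the pH afterward. Ammonium sulfate at 6 to 7 g/L is an alternative that requires validation.
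3. Account for some 12 mS/cm of additional starting conductivity by diluting or diafiltering before any ion exchange. A smaller dose is acceptable only when a comparison demonstrates intact product.
4. During pilot work, collect samples at intervals of a few hours from the start of glycerol feeding. Correct falling ammonium before depletion. Use reducing gels to expose cuts concealed by disulfide bonds. An endpoint sample alone can make degradation resemble weak expression.
5. Harvest at the maximum of uncleaved protein. Where breakdown continues despite sufficient ammonium, try shortening induction and lowering biomass.

This practice rests on uncontrolled experience with a few similar proteins, where reduced copper and EDTA may also have contributed. Its mechanism is unconfirmed, and minor clipping can persist, so the pilot samples are the test for each new product. Denser, faster or longer cultures may need more nitrogen and minerals, whereas full-strength and complex media may need no supplement.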